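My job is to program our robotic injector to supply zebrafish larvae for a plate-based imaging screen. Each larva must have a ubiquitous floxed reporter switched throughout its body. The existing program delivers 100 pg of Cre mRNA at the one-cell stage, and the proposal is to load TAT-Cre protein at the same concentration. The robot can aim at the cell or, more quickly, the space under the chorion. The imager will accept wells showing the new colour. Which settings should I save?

I should set the robot to put 1–2 ng into the cell, starting with 2 nL at 1 µg/µL. The inherited setting would waste whole plates, since 100 pg of this protein is too little to produce detectable recombination. Half a nanogram would mostly give mosaics, which our imager would happily accept. At about 1 ng, I can expect something like two thirds of carriers to be healthy and wholly switched. I favour 2 ng because the nominal dose may understate what is needed.

The faster aiming mode is out, as TAT-Cre under the chorion gives no detectable conversion. So is 10 ng, which would leave about half the embryos dead or deformed.

Our needle, batch and line could shift the best setting. I will calibrate the drops and run one clutch at 0.5, 1, 2 and 5 ng, plus buffer alone. Health gets scored on day 1 and loss of the original colour on day 4, with a few PCR checks for unrecombined DNA. I will save the dose with the highest usable yield and make the imager reject wells retaining the old colour.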